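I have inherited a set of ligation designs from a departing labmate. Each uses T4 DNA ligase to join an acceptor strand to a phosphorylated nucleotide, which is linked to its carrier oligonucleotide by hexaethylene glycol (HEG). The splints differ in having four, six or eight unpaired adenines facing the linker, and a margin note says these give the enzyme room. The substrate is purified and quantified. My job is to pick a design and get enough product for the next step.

Even the shortest of these adenine runs is longer than HEG comfortably reaches. Four stacked bases span about 26 Å, while the tether typically covers 0.79 × 24.5 Å, or about 19 Å. Adding adenines for room probably just pushes the reacting ends apart. Picking the best of these three could leave me with a poor yield and a false impression that the substrate is bad.

I will order a splint with two thymidines, since two bases span 18.6 Å. I will also order one with four thymidines to compare with the inherited four-adenine design. Thymidines should tolerate the extra length by looping out. That explanation is only inferred, but this comparison will show whether the substitution helps here.

Each tube will get 3.3 µM substrate, 4 µM ligase, and 1.25 equivalents each of splint and acceptor. I will cap ATP at 33 µM to avoid stranding adenylate. Then I will quantify substrate, adenylate and product over time on a denaturing gel, with a mismatched splint as my control.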